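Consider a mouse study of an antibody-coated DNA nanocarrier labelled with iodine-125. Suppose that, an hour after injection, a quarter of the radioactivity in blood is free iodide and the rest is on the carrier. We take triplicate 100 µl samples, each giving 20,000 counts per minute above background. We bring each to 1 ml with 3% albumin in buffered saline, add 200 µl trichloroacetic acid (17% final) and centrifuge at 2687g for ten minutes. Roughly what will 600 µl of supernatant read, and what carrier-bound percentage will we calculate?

Each sample starts with 15,000 counts per minute on the carrier and 5,000 as iodide. Dilution loses neither, and the acid brings the volume to 1.2 ml.

Could the free label attach to haemoglobin, albumin or the carrier and be counted as bound? Covalent attachment requires oxidising iodide to reactive iodine, and you add no labelling oxidant. Acidified blood might oxidise a trace, and precipitated protein can adsorb a little, but abundant trichloroacetate competes for those sites. Even losing a tenth of the iodide would only raise your answer by 2.5 points.

Could carrier stay in the supernatant? Both antibody and large DNA are acid-insoluble, and nearly 30 mg of added albumin provides a bulky precipitate that carries them down readily at this speed. The pellet's solids take up only a few percent of the volume, so your 600 µl holds very nearly half the dissolved iodide.

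Expect roughly 2,500 counts per minute above background. Double that to account for the half left in the tube, giving 5,000 free, and the carrier-bound fraction is (20,000 − 5,000)/20,000, or about 75%.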